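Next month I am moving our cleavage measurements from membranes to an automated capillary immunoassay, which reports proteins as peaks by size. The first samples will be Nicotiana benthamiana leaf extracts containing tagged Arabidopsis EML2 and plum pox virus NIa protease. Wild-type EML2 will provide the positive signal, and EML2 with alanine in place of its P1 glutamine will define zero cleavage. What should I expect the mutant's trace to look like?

I should expect a full-length peak along with product signal near the wild-type fragment positions. Plum pox protease still cuts this EML2 mutant in leaves, although less efficiently than it cuts wild type. Changing the detector does nothing to alter that. If I called this trace zero, I would subtract real cleavage from every sample.

The cut might move one residue upstream, or the enzyme might still attack the original bond. Separation by size will not distinguish those possibilities, and I can choose a control without knowing which is right.

I will begin with constructs tagged at both ends and read each tag, because one product may accumulate too poorly to give a clear peak. Wild type and mutant will each be coexpressed with active and with inactive protease, then harvested and extracted alike. The inactive samples will give me the background traces.

Next I will confirm that wild type gives strong product peaks, and overlay the mutant's two traces in those size ranges. A peak at about a wild-type fragment size, present only with active enzyme, means the substitution has failed. A tall full-length peak does not overrule it. Only an absence of products beside well-cut wild type would justify keeping the single mutant.

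Assuming the products appear, I will try alanine at both P2 and P1. I will copy the long EML2 isoform in pBINplus with those two changes, since that construct as a whole shows no detectable cutting by turnip mosaic protease. Its resistance may not extend to plum pox protease, so it must go through the same active and inactive pairings beside its own matched wild type.

For the first run, I will set the baseline with inactive protease and enter the single mutant as a test sample.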